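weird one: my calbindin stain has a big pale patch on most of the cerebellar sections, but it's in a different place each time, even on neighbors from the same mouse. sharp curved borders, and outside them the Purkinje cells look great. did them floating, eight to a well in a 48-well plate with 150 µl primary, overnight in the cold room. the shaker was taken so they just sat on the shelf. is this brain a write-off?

No, the brain is almost certainly fine. The sections most likely lay on top of each other and kept antibody from the covered areas. Eight in 150 µl without shaking will stack, and the sharp curved borders are the outlines of their neighbors. A fixation problem would appear in the same place on adjacent sections. Trapped bubbles or tissue poking above the liquid can do something similar, and the same fix covers both.

Next time, put two or three sections per well in a 24-well plate with about 500 µl. Unfold them with a brush, seal the plate and shake just enough that they drift, including during blocking, washes and secondary. If the cold room shaker is taken, overnight on a room temperature one with 0.02% azide generally works well for calbindin. With no shaker at all, use one section per well and swirl occasionally.

You can probably rescue these sections too. If they're mounted in aqueous medium, soak off the coverslips in PBS, then repeat the primary and secondary with more room. Try a couple first, since patches that fill in confirm the cause. Restained sections should do for anatomy and cell counts, but use fresh ones for intensity measurements, and don't score the pale areas as Purkinje cell loss.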